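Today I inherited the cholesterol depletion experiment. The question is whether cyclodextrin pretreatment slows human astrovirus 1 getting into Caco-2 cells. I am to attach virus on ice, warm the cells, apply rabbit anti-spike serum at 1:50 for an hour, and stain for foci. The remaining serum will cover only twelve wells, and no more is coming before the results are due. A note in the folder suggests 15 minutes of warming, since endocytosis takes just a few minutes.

Fifteen minutes would probably leave me comparing two counts close to zero. What I will measure is when the serum stops being able to prevent infection, and that can be surprisingly late. For this virus, genome release is halfway along at around three-quarters of an hour, yet half-escape takes about an hour with a monoclonal and about two with polyclonal serum. The physical order of events gives me no upper limit.

Ideally I'd run untreated cells from zero to four hours and locate half-escape with this very serum. Twelve wells won't cover both that and the experiment, so I'll borrow the closest match and warm for two hours.

I'll assign four serum wells to time zero, where I need almost no foci, and four each to depleted and mock-treated cells at two hours. Each condition also gets serum-free wells. Dividing by those counts gives its escaped fraction, which should fall if entry slows.

The two-hour figure has little evidence behind it. I'll check that my mock-treated fraction lands near 0.5, and call the result provisional if it is far off.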